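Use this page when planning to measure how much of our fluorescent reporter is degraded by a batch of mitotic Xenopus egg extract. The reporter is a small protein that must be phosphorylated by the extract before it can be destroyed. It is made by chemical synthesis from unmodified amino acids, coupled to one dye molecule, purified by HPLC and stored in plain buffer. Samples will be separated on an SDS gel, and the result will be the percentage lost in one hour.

1. Use the reporter directly from its stock. Preparation is a concern for mouse Myf5 translated in reticulocyte lysate, which arrives phosphorylated and is degraded less completely in mitotic egg extract than it is after phosphatase treatment. Either the attached phosphates or accompanying lysate kinases could explain that. A purified synthetic reporter brings neither, so it needs no phosphatase treatment or mock comparison.
2. Add 2 µL of reporter to 18 µL of extract at 25°C. Keeping the added volume small limits dilution of the extract.
3. Transfer an aliquot into SDS sample buffer immediately, and take equal aliquots at intervals through one hour. The first sample defines the input, and the others show the rate and final level.
4. Scan the gel and sum all intact reporter bands in each lane. Phosphorylation in the extract can change mobility, and shifted protein has not been destroyed.
5. Divide the final sum by the initial sum, subtract the result from one, and multiply by 100. Record this as the percentage degraded by that batch.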